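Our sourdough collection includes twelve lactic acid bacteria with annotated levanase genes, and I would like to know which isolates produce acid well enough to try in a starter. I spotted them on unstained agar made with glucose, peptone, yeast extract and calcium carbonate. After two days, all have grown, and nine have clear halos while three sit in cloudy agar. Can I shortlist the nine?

Cloudy agar can conceal a positive when an endo-levanase partly digests high-molecular-weight levan, because that digestion can increase turbidity. Your recipe contains no levan, however, so the levanase genes have no bearing on this reading. The opacity comes from calcium carbonate, which dissolves as acid spreads from the growth.

Score the clear halos as usual and shortlist the nine. Measure each zone outward from the edge of the growth, repeat on plates of equal depth, and then follow pH in flour and water to choose your starter.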